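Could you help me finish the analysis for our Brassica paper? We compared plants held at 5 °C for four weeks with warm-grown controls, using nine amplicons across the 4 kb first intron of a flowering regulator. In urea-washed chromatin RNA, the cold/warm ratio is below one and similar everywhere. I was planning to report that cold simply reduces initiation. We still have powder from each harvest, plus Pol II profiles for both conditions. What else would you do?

Tile total RNA from that powder and fit it together with your chromatin data. Retained, slowly degraded lariats can flatten the nascent gradient, making faster splicing pass for reduced initiation.

Begin with the warm total RNA profile, calibrated on genomic DNA. If it rises toward the 3' end, lariat degradation is probably slower than elongation, and a rising cold/warm total RNA ratio supports faster processing. If it falls, that same ratio points to slower splicing.

Next, divide termination-window by gene-body reads in your Pol II data. The fold change estimates the change in elongation speed v, if termination dwell time is constant.

Then fit both sets of ratios, with replicate errors, to S(x) = F[(L − x)/v + 1/ks + fx/kd], where x is position, L is intron length and kd is lariat degradation speed. Estimate the changes in initiation F and processing ks, plus one retained fraction f for chromatin. Total RNA has f = 1. Try several plausible baseline rates, and test slower lariat decay as a rival explanation.

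Support for retention is still indirect, so see whether f = 0 predicts a chromatin decline that you don't observe. Don't extend this steady-state fit to the first hours of cold.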